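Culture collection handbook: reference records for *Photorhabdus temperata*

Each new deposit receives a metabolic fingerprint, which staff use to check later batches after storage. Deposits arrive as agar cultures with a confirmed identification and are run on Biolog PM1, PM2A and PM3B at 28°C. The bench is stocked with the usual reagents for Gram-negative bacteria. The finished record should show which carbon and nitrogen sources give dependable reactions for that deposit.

Do not default to IF-0a. It reportedly inhibits *Photorhabdus* growth and respiration, so a fingerprint made in it could be reproducible yet full of false negatives. The evidence is sparse and concerns other species in the genus, which makes step 2 essential.

1. **Make a replacement base.** Prepare sterile M9 without ammonium, using 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂ at pH 6.8. Include 1× Dye Mix A to reveal respiration.
2. **Compare it with IF-0a.** Give both fluids the same dye, cell density, mannose and Casamino Acids. Less color in IF-0a then points to the base. Varying supplements alone can make inhibition look like a nutritional need.
3. **Add 0.05% w/v Casamino Acids for PM1 and PM2A.** Tested relatives cannot use inorganic nitrogen. Amino acids also provide carbon, so titrate to the lowest level giving strong color with mannose and little without it.
4. **Add 20 mM D-mannose for PM3B.** Leave out Casamino Acids, which would mask the nitrogen sources under test. Check glutamate against no nitrogen, because ammonium may fail even with healthy cells.
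5. **Standardize the inoculum.** Bring 48-hour colonies from LB agar to 85% transmittance in the matching mix, then add 0.12 mL to 11.88 mL of that mix per plate. This density is not known to be optimal, but fixing it keeps batches comparable.
6. **Run three plates of each type.** Load 100 µL per well and read at 15-minute intervals for 48 hours to capture slower reactions.
7. **Record consistent responses.** Accept only wells that repeatedly exceed their plate's negative control. Enter them as respiration, since color does not prove growth, and note the fluid so that later checks use the same one.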